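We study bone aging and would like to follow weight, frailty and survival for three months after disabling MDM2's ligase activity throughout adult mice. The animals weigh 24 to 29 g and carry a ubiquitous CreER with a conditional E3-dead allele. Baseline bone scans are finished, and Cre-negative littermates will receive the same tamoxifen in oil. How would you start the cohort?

Most labs would inject intraperitoneally, but with p53 accumulating, that can injure the gut enough to make a survivable genotype look lethal. Your controls would stay well, because the damage needs both mutation and procedure.

Inject subcutaneously instead, with protocol approval: 3 mg on day 1, then 2 mg on days 2–4. Expect better tolerance with similar recombination. Evidence for this is limited, so first try a few animals, weighing daily and checking gut histology, allele switching and p53 accumulation 5 and 10 days after the first dose.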